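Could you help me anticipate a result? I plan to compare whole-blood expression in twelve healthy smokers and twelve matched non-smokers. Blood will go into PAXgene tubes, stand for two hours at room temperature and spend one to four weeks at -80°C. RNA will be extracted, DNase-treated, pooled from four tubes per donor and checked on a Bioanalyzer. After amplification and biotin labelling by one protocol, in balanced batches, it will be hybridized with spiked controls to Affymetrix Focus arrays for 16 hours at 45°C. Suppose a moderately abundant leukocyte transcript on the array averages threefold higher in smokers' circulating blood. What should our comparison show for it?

The PAXgene additive lyses cells and inactivates nucleases at collection, and the two-hour stand allows that process to finish. Freezing could in principle degrade or selectively lose RNA, but no living cells remain to respond, and the RNA is already protected. To erase a threefold difference, storage would have to remove about two thirds of this transcript from smokers' samples alone. A few weeks at -80°C under shared conditions offers no plausible route to that.

The additive also lyses reticulocytes, so abundant globin mRNA is extracted, amplified and biotinylated along with leukocyte RNA. Neither DNase nor a good Bioanalyzer trace addresses this. Globin cRNA reduces specific signal and adds background, which can hide weak transcripts. A moderately abundant transcript should nevertheless stay above background and below saturation. As a rough illustration, uncorrected background equal to a quarter of the non-smokers' true signal would turn a ratio of 3 into 2.6.

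The remaining steps should preserve the comparison. DNase removes competing genomic DNA, pooling within donors retains twelve independent samples per group, and sequence-dependent biases in amplification, labelling and hybridization largely cancel when the same transcript is compared across balanced batches.

The transcript should therefore appear clearly higher in smokers, by around threefold or somewhat less. A rough expectation is two- to threefold, or 1 to 1.6 log2 units, which should be detectable with ordinary variation between donors.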